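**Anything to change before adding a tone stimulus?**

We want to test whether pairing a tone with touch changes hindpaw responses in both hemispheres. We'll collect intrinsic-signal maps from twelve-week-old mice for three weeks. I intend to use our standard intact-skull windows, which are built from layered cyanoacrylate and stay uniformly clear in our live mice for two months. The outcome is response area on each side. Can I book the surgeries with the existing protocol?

**Best answer:** Yes, your protocol suits this experiment.

The preparation to worry about is a single layer of cyanoacrylate or Metabond-like methacrylate with the coverslip set on it while it is wet. Across both hemispheres of a mouse, that leaves permanent blind patches, which could cut pieces out of a response map. For those windows, the default replacement is the UV-cured adhesive NOA61, with bubbles removed before curing. Its advantage varies among labs, so anyone switching should compare it with their old method.

You, however, build up layers, and your windows remain clear throughout in living animals for much longer than the three weeks you need. That settles it. There is no hidden cortex for a new adhesive to recover, and NOA61 hasn't been shown to improve on layered cyanoacrylate. Changing would mean learning a new surgery for no expected gain.

Take your normal vessel image at each session, measure the response areas as planned, and book the surgeries with your existing protocol.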